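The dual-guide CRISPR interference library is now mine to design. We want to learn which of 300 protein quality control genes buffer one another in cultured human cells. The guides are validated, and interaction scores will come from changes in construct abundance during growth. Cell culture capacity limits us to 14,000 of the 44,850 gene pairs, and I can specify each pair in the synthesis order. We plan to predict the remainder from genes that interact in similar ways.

What does the prediction need from this library? It needs to compare genes against the same partners. Ordering random pairs at our 31% coverage gives two genes only about 29 partners in common, since overlap goes as gene count times coverage squared. Such thin overlap probably makes neighbor selection noisy. With at least half the map absent, complete profiles for a random subset of genes can serve better, although I would return to random pairs if capacity reached 60%.

Here is my plan.

1. I will size the subset using the cost m(N − m) + m(m − 1)/2. Saving 1,000 pairs for testing leaves 13,000, and the largest m that fits is 47, at 12,972 pairs. Every gene then has the same 47 reference partners, less any dropouts.
2. I will let a random number generator choose those 47, pair them with one another and with the other 253, and draw the test pairs randomly from among those 253.
3. Before ordering, I will seek a dense map from similar cells and repeatedly thin it to 31% under each layout. Labs disagree on the benefit, and a rough threshold from yeast may not transfer.
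4. After sequencing, I will order each gene's neighbors by Euclidean distance across jointly measured partners, correcting for their count.
5. For genes A and B, I will gather A's scores with B's five closest neighbors that have one, and B's with A's. I will add 25 neighbor-to-neighbor scores, descending both lists wherever entries are missing.
6. I will train a linear regression on these 35 inputs and predict the blanks.
7. I will correlate predictions with the test scores, which must never enter steps 4 through 6. Testing only on reference pairs could mislead me about the rest.

Even then, I expect weaker predictions for positive interactions and for genes that resemble none of the 47.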